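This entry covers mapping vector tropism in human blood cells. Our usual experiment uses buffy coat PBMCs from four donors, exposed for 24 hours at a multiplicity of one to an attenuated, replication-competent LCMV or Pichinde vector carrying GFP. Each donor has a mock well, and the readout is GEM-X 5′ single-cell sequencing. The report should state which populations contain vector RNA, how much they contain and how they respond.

1. Leave the kit's oligo-dT primer as supplied, and aim for at least 30,000 reads per cell. It captures these untailed RNAs, so designing primers is usually wasted work.
2. Enrich HLA-DR-positive cells before loading if dendritic subsets matter, because they are scarce.
3. Align every sample to the human reference with NP, GP, L, Z and GFP coding sequences added as genes. This is the essential step, since vector reads otherwise go uncounted.
4. Count any vector detection as positive, and calculate positives divided by total cells per donor and type. Expect roughly a third of monocytes. List depth-normalized NP among positives separately, because load and frequency can differ.
5. Confirm that mocks are negative. Raise the threshold if exposed lymphocytes or empty droplets show appreciable signal, because mocks cannot reveal ambient vector RNA.
6. Compare positive, exposed negative and mock cells within types to distinguish carriage from exposure. Sensitivity is unknown, and positivity does not prove productive infection.
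7. Consider custom primers only when signal stays poor although GFP cytometry shows infection.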